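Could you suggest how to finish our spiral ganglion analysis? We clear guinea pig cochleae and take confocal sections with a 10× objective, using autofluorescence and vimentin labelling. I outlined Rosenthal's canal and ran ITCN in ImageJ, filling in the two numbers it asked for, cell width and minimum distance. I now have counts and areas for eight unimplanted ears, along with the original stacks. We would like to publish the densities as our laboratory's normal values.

First, reopen the dialog and look for a threshold field. Since it asked for only two numbers, you probably have the official ImageJ website's release, which reportedly runs at a fixed threshold of 0.0. Expect around 1.6 detections for every neuron you would count yourself, however well you chose the cell width. Weak intensity peaks are the likely cause.

1. Get the UC Santa Barbara release, enter 0.1 as the threshold and rerun your outlines. This matters most.
2. If rerunning is impossible, multiply the old counts by 0.63. That figure comes from one laboratory and gives only a rough whole-cochlea mean. Never use it on counts made at 0.1.
3. Have someone count a sample of identical areas from every turn blind. Their total divided by the automated total is your own factor, which takes precedence.
4. Compute 10,000 × count / area in µm². Normal ears should average near 20, and a mean above 30 calls for another look at the threshold.
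5. Publish the software source, threshold and any correction with your values.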